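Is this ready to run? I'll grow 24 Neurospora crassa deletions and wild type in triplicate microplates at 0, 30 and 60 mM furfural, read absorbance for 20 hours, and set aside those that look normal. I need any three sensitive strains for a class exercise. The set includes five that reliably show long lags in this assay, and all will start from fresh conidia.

Setting strains aside after one type of test usually makes me pause, because whatever that test cannot see is lost with them. With furfural, a Neurospora deletion can match wild type in liquid and still be clearly sensitive on agar, for reasons not yet understood. Anyone cataloguing tolerance genes therefore needs both formats.

That may well happen among your 24, but it does harm only when the missed strains matter. You need any three, and five are already known to show up in your wells. An overlooked sixth would change nothing.

Run it as written. Subtract blanks and starting absorbance, score lag and endpoint inhibition separately, and give the class the three that stand most consistently outside wild-type variation.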